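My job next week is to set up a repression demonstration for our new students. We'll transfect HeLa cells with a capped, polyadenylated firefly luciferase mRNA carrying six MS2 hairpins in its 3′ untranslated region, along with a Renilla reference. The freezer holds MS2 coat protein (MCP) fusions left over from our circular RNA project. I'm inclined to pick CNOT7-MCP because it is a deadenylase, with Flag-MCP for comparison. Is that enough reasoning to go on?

The question is whether a protein's normal job is a fair guide for this target. That reasoning misleads when the target is a circle. There it would make me discard CNOT7 and DCP1A for want of a tail or cap, although both strongly repress synthetic luciferase circles in human cells when tethered.

Our reporter, however, is a linear mRNA with a cap and a poly(A) tail. A deadenylase has its ordinary substrate, and recruiting CNOT7 is a standard way to silence such a message. The project that the fusions came from has no bearing on that. My reasoning leads to a sensible choice, and I have no need to screen the rest of the freezer.

The students will cotransfect the firefly mRNA and the Renilla reference with either CNOT7-MCP or Flag-MCP in replicate wells. They will read both luciferases, take firefly over Renilla for each well, and divide by the mean of the Flag wells to get the fraction of output left. I'll write the handout around CNOT7-MCP as planned.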